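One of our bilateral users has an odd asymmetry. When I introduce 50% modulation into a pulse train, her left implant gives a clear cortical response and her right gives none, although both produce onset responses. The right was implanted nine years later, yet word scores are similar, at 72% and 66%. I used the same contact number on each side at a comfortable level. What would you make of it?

I wouldn't read much into it yet. In implant users, the cortical change response often disappears below full depth even when modulation is encoded, so a small difference between ears could produce this at 50%.

The modulation may be less salient at that particular contact on the right. The same contact number can sit at a different place, with different neural survival, and a comfortable level on each side doesn't guarantee equal loudness. Modulation sensitivity depends strongly on level, and 50% can cover quite different portions of the two dynamic ranges. Her word scores fit this, since speech in quiet draws on the whole array and tolerates a poor site.

The next possibility is that a response is there but obscured. Change responses are smaller than onsets, and a reference near the right implant could pick up enough artifact to hide one. The nine-year delay could also matter, particularly if that ear was unaided or deprived in childhood, but I wouldn't conclude that from one contact.

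The quickest way to separate these is a three-interval forced choice test on each side with the same stimulus, balancing modulated and unmodulated loudness so that she can't use a level cue. That matters for the left too, where the response could partly reflect a loudness step.

If she struggles on the right, check the impedance, remeasure threshold and comfort levels, balance loudness between ears, and set depth relative to each dynamic range. If she hears it easily, trust that, since even a clean recording may show no change response. To check the recording, reference Cz to the mastoid opposite the stimulated implant, compare residual noise between sides, and overlay odd and even averages. You may be able to do that with the data you have.

At her next visit, I'd record 50% and 100% at that contact and at one more apical and one more basal, with about 200 sweeps each, alternating ears between blocks so that fatigue doesn't favor either. Modulate at 40 Hz and test those sweeps for the steady state response, which tends to persist at 50%. Artifact mimics it, so interpolate across pulses, which needs very fast sampling above about 500 pps. Then confirm that the phase slope across 34, 37, 40 and 43 Hz gives a neural delay of 30 to 50 ms.

Clear steady state responses on both sides would mean both encode the modulation, though absence alone is inconclusive. Recovery only at other contacts would suggest a local problem. Weak responses throughout, with poor behavioral detection, would suggest a real difference in temporal processing between ears, and testing speech in noise on each side may then reveal what the word scores miss.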